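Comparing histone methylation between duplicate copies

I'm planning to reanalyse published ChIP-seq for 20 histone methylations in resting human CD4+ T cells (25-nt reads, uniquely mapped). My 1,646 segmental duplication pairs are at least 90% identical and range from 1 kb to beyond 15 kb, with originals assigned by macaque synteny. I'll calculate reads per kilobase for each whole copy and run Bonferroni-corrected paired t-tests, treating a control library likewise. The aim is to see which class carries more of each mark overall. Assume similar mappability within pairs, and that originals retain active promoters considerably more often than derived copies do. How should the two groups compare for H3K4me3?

I start from what ChIP-seq read counting was built for, which is unique sequence, where a read has one home and equal enrichment gives roughly equal counts. Duplications that are at least 90% identical only partly meet that condition. Many 25-nt reads will match both copies and be discarded, especially in the youngest pairs. To create a false difference between classes, however, that loss would have to favour one class systematically. With similar mappability within pairs, I expect it mainly to lower both counts and make some pairs uninformative. The control library should reveal any substantial remaining bias from mapping or copy number.

I also wonder about averaging over whole copies, since this describes broad domains most naturally, whereas H3K4me3 forms peaks of a kilobase or two around active promoters. One peak could supply most of a long copy's reads. That would mislead me if I claimed enrichment along the entire duplication, but the question is which class carries more overall, and promoter reads count legitimately towards that. A few exceptional peaks could dominate a small sample, but a considerable difference in promoter retention across 1,646 pairs should involve many loci. Dilution in long copies and the many pairs without promoters will add noise and shrink the average difference without reversing it.

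So I expect the originals to carry more H3K4me3 per kilobase on average, probably significantly at the Bonferroni threshold of 0.0025 for 20 marks, with little corresponding difference in the control. The excess should be concentrated in pairs where only the original retains an active promoter, while many other pairs will be near background in both copies. I would run the analysis as planned and describe the result as greater overall H3K4me3 in originals, consistent with their more frequent retention of active promoters.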